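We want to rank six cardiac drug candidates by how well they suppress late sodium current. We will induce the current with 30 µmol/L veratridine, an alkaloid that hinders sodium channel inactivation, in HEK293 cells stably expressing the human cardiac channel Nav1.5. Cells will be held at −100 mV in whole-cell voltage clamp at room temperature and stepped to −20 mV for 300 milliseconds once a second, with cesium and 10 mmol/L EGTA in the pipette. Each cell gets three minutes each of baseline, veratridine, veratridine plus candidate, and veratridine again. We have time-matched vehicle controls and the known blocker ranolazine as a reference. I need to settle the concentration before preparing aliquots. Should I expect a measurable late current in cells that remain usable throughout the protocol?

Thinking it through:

Veratridine binds preferentially to open sodium channels, so its effect depends on pulsing as well as concentration. Holding at −100 mV keeps much of the Nav1.5 population available, and three minutes at one pulse per second gives 180 opportunities for binding. Tens of micromolar is the usual working range. Veratridine also lowers the conductance of modified channels, which could shrink the signal, but stable lines typically give nanoamperes of peak current. Even a few percent of that is tens to hundreds of picoamperes, which is measurable.

The sustained sodium entry could also load the cell. If I assume a generous 500 pA for 300 milliseconds, that is 150 picocoulombs, or about 1.6 femtomoles per pulse. In a two-picolitre cell, this adds under 1 mmol/L each second, while the pipette exchanges small ions over seconds to tens of seconds. Sodium should therefore level off with a substantial inward driving force remaining. The familiar toxicity in heart cells comes from depolarisation and calcium overload, but here voltage is clamped, HEK293 cells have little sodium-calcium exchange, and EGTA buffers calcium.

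Modified channels also close slowly, leaving a tail current that might carry into the next sweep. The 700 milliseconds at −100 mV should allow most of it to decay, and at a fixed pulse rate any remainder should settle to a level that affects all candidates alike.

That leaves drift, since a lipophilic alkaloid can keep accumulating in membranes while the recording ages. Twelve minutes at room temperature is an ordinary span for a whole-cell recording, however. The time-matched vehicle cells will capture creeping activation or rundown, the return to veratridine alone tests recovery, and ranolazine shows whether the induced current can be blocked.

Yes, I am fairly confident that you will get a measurable late current and that cells with good initial seals will generally last through all four periods. Prepare the aliquots for 30 µmol/L and go ahead as planned.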